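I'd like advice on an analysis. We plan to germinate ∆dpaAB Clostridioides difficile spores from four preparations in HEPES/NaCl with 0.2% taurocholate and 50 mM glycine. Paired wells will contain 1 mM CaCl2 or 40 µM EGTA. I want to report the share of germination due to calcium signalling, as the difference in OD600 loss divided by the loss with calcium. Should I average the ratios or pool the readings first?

Settle what you are subtracting first. Your reference is made by a sweeping removal, while your ratio names a single function. If the removal also disables supporting machinery, the arithmetic assigns both losses to that function.

Neural network modellers face this when they shuffle learned connections to measure what wiring contributes. Shuffling probably destabilises activity too, so wiring receives credit that a properly balanced random network could largely earn.

EGTA is your shuffle. It should push the share towards 100% however you average, even though these spores germinate without a calcium signal.

The reason is that germination appears to require low-micromolar calcium, probably as a cofactor, although no target is known. Co-germinant action takes far more. Make your reference ordinary buffer with no added calcium, where you should see a 10–15% drop in an hour, and calculate one ratio per preparation. Report depletion as another experiment: titrate EGTA from zero to 50 µM, find the lowest largely blocking dose, and there compare no addition, EGTA, equimolar CaCl2 and both. Claim support for a trace requirement only if calcium at least partly rescues without stimulating alone.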